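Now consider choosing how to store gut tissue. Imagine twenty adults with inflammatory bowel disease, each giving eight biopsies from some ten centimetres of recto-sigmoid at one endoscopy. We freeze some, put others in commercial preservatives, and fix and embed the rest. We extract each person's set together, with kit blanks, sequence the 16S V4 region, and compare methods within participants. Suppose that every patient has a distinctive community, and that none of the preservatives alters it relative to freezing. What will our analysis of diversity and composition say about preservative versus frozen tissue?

My first thought is that each method receives a different piece of tissue, so variation along the bowel could masquerade as a storage effect. Mucosal communities are somewhat patchy, especially where inflammation varies. But these biopsies come from about ten centimetres of one region at one endoscopy, where differences are usually much smaller than those between people. To produce a false method effect, location would also have to shift the community in a consistent direction and track the storage assignment across twenty patients. Nothing described suggests that. I would expect patchiness to add scatter within pairs, making very small effects harder to exclude.

I also wonder whether the strong differences between patients could swamp the comparison. They could in a pooled analysis, but here each person serves as their own control, and extracting their set together keeps batch differences out of that contrast. Fixed and embedded tissue may behave differently because of DNA damage and low yield, but that would not alter a direct comparison of preservative with frozen samples.

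I therefore expect the analysis to show no systematic difference between preservative and frozen tissue. Richness and Shannon diversity should be similar within participants, and samples should cluster by patient, with preserved and frozen biopsies lying close together without being identical. Their distances should resemble those between two frozen biopsies from the same person. Storage method should explain little compositional variation, with no consistent taxon shifts, correctly supporting these preservatives as practical alternatives to freezing.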